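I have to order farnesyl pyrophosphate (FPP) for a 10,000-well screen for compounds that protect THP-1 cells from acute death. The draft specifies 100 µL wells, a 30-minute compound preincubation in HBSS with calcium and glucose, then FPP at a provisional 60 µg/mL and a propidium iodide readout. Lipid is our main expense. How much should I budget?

The arithmetic gives 60 mg, but it assumes that the costly reagent goes into a mixture able to precipitate it. In any such process, I may be paying for material that never reaches its target, and scaling up multiplies the waste.

Here the calcium needed for death can also take FPP out of solution, so that estimate may be severalfold too high. P815 cells need 30–60 µg/mL in calcium-containing Tyrode's, but only 9–12 in saline with calcium supplied afterwards, probably for this reason.

I'll plan around adding calcium last: washed cells and compounds in 0.9% NaCl, FPP for 10 minutes, then CaCl₂ to 2 mM. Screening at 12–30 µg/mL would take 12–30 mg, plus dispensing losses. That is only a guess for THP-1 cells, so I'll buy a pilot quantity, titrate both orders in saline, and base the bulk order on the lowest reproducible dose.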